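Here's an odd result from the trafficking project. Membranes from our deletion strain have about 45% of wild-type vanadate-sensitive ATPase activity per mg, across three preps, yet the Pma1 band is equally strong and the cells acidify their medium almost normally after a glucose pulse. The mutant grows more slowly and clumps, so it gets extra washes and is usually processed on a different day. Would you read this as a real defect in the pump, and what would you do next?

Not yet. I'd first suspect the handling, because Pma1 loses its glucose activation within minutes of washing in sugar-free buffer. Extra washes would give you lower activity, an unchanged band and normal acidification once glucose returns. Frozen storage can also lower activity in crude membranes, even with glycerol, so check whether the strains were stored differently. Three preps handled that way would simply repeat the bias.

Grow both strains to the same growth phase, staggering the inoculations and checking wet weight, since clumps distort OD. Process them together with identical washes, using a few millimolar EDTA if it disperses the clumps. Split each, incubate with or without 2% glucose for 10 minutes at 30 °C, and lyse without further washing, keeping glucose in the activated samples. Include wild type washed the usual way to see what the extra washes cost. Assay that day at pH 6.5, normalising to Pma1 on an unsaturated blot. Vanadate also inhibits ABC transporters, so subtract the activity sensitive to 40 µM oligomycin from your vanadate-sensitive rate.

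If the gap closes, it was handling or background. If basal activities match but the mutant responds poorly to glucose, you have an activation defect, which ATP Km measurements and a phospho-Ser911/Thr912 blot would help confirm.

If both states stay low, check localisation by imaging or a sucrose gradient, since crude membranes include Pma1 trapped inside the cell. With normal localisation, altered lipids become the best candidate. Near-normal acidification doesn't exclude a partial defect, so also test growth at low pH and on hygromycin B, which weak pump mutants resist, and confirm any phenotype by complementation.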